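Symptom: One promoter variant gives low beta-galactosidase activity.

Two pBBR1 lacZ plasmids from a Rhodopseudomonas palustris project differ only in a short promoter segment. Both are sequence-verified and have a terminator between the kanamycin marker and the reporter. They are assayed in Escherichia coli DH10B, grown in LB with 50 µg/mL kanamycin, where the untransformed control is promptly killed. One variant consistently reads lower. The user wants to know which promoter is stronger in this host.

Action: Accept the lower reading as weaker expression from that promoter. Low activity can reflect poor plasmid maintenance when this kind of construct is grown under kanamycin in R. palustris CGA009, where the drug acts slowly and gentamicin is the safer default. Here the host is E. coli, and selection readily kills cells without resistance. Keep kanamycin. Assay three colonies per variant at matched density, subtract the promoterless background, and compare activities normalized to reaction time, volume and optical density. Report the ranking as applying to E. coli.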